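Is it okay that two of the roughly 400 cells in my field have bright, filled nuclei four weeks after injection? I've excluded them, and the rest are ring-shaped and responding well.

That's fine. Two in 400 is 0.5%, and a few filled cells are expected with viral GCaMP at four weeks, usually because they took up more virus than their neighbours. Excluding them was right, since filled cells tend to have slow, abnormal responses. With the rest ring-shaped and responding well, I'd carry on without changing the injection.

Expression does keep rising, so save a mean image at the same depth, power and gain each week and count the filled cells. There's no strict cutoff, but if the fraction climbs towards 5 to 10%, or transients become noticeably longer, I'd finish that animal's key experiments promptly or move to a field further from the injection site. You will often have several more good weeks. If filling ever cuts your experiments short, dilute the virus two to fourfold for the next cohort.

Keep those two cells masked out of their neighbours' neuropil regions as well, because they are bright enough to bias the subtraction. If you're tracking cells across days, drop any that fill later from all sessions in that comparison, so that a change in expression isn't mistaken for plasticity.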